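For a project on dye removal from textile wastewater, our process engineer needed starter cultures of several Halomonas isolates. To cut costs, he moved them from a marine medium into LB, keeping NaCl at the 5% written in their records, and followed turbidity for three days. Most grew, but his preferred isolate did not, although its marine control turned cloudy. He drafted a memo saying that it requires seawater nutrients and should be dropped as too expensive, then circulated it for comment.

Dropping the isolate now could discard a good candidate that only needs more of the cheapest ingredient. Holding NaCl at 5% looks like a fair comparison, but salt requirements shift with the base medium, commonly upward in LB. The cloudy control shows that the inoculum was alive without showing why LB failed.

The most useful change is to raise total NaCl to 80 g per litre, premix salt included, with 10 g tryptone, 5 g yeast extract and no supplements. Among Halomonas listed at 2% to 5% that fail in LB, this usually works. A version with 20 g NaCl is the reserve option. He should preculture in each, give frozen inocula two weeks, and transfer any growth into the same medium again to confirm it.

Since cost is the concern, he should then compare growth rate and maximum OD600, as LB may yield less than the marine recipe. Failure at 2%, 5% and 8% would justify keeping that recipe. A nutrient claim would still need an addition that restores growth.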